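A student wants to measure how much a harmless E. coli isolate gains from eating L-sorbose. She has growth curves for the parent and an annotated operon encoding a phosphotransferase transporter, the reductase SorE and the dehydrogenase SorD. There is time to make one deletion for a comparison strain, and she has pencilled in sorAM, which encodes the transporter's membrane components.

**Why might her choice fail?**

A sorAM mutant can keep growing on sorbose, probably through other phosphotransferase systems, hiding the pathway's value. Evidence across strains is thin.

**What should she delete?**

She should remove sorE in frame, because sorbose needs this reductase whichever system imports it. She should then follow washed cells on sorbose alone for 72 hours, beside parent and no-carbon controls.

**What needs measuring separately?**

Sorbose may inhibit the mutant. She should divide its growth-curve area in broth with sorbose by that without. A ratio reliably below one reveals sensitivity, which inflates the parent's advantage.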